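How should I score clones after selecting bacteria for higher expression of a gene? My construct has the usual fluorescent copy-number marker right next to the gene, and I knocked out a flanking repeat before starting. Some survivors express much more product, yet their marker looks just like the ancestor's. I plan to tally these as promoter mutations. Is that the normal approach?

Measure the selected gene's own copy number by qPCR, using clones with minimal unselected growth. Take its Ct minus a distant single-copy locus's Ct, and subtract the ancestral difference. That gives ΔΔCt, and copies are 2^(−ΔΔCt) if efficiencies approach 100%. Values above the range of ancestral replicates indicate amplification. Sequence those clones' promoters too.

Your tally would risk overcounting promoter mutants. Duplications still arise without the repeat and can outpace rare beneficial substitutions. Nothing selects for including the marker, however close, so an elevated signal supports amplification while a flat one settles nothing.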